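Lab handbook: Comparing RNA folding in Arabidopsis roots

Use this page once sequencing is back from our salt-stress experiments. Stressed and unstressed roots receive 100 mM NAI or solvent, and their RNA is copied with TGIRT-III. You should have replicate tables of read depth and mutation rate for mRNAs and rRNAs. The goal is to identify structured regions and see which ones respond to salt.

Work on the assumption that adenine may give the faintest signal, even if it was among the brightest in SHAPE protocols you used before. Pooling the bases for normalization can turn open, A-rich RNA into apparent structure. The evidence covers only one protocol, using first-strand buffer with betaine, so measure the gap in each experiment.

1. Discard positions with fewer than 1,000 reads in either the treated or solvent library, because sparse counts give unstable rates. Subtract the solvent rate from the treated rate to isolate the increase due to NAI.

2. Draw cumulative distributions of both raw rates for every base and condition. Record adenine's mean increase divided by the mean increase of the other bases, and confirm it across replicates. There is no standard value to borrow, and no expected ranking among C, G and U.

3. Compare the four bases at exposed, unpaired sites in the reference rRNA structure. This is the key check, because pairing cannot explain weak adenines at these sites.

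4. Test whether adenine signal distinguishes paired from unpaired rRNA sites. Where it does, try giving each base its own normalization. Where it does not, mark adenines as missing data for folding, since boosting an uninformative signal only boosts noise.

5. Fold the rRNA with and without your adjustment, and accept the adjustment only if the model moves closer to the reference. These remedies are precautions whose benefit has not been established.

6. Report regions, because single nucleotides are noisy. Use 50-nucleotide windows, or calculate log2(stressed reactivity ÷ unstressed reactivity) at each position and smooth over 10 nucleotides.

7. Rerun every comparison between regions with adenines left out. A window average still carries the bias of its base composition, so a region that looks structured only when adenines are counted should not be reported as paired.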